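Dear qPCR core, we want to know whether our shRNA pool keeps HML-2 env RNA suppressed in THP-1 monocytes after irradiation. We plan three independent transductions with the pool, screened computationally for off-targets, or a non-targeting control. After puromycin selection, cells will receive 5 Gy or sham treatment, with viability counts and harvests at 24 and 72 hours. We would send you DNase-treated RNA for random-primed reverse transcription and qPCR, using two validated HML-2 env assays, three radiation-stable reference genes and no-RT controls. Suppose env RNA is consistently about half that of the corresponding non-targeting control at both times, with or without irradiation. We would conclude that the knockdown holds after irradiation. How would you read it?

With HML-2, the first thing to consider is genomic DNA. The genome carries many proviral copies, so slight carryover could contribute substantial env signal and mask knockdown. Your DNase treatment and no-RT controls address that directly, provided those controls are negative or amplify much later than the samples.

The loci also differ in sequence, and irradiation could induce copies that the hairpins recognise poorly. However, substantial escape among the transcripts you measure would push the knockdown-to-control ratio towards one after irradiation, which is not what you describe. Agreement between two validated assays makes a primer-specific artefact unlikely. Random priming also captures nuclear and antisense RNA that the hairpins may not reach, but this would tend to understate knockdown.

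A dose of 5 Gy can alter survival, housekeeping transcripts and HML-2 expression itself. You have viability counts and three radiation-stable references, and each comparison uses a selected, non-targeting population given the same treatment and harvested at the same time. Those effects are therefore unlikely to manufacture a steady twofold difference. If irradiation raises env in both arms, knockdown cells could exceed the unirradiated baseline while still being suppressed relative to their proper control. Computational screening cannot exclude every off-target effect, but that matters mainly when attributing a phenotype to env, and your claim concerns only its RNA level.

I would read the result as you do and go ahead as planned. A consistent halving across three independent transductions would make me fairly confident that partial knockdown of the measured HML-2 env RNA holds at 24 and 72 hours after irradiation, with little risk that the design has misled you.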